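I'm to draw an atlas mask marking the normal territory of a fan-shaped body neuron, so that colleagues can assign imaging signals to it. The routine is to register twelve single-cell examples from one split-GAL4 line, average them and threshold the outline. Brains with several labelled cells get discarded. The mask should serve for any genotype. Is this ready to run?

The mask is meant for all flies, yet everything going into it comes from cells expressing one particular construct pair. A marker can act on its host, and averaging preserves whatever effect the samples share. I remember that Utrophin-GFP, used to watch actin in pupal fat cells, slows their migration, probably by stabilising the filaments.

Here the driver could be affecting the outline. A split-GAL4 line can apparently leave fan-shaped body arbors truncated. Toxicity is suspected but untested, and I don't know whether ours is affected. If it is, my mask will be too narrow, and genuine signals beyond its edge will be credited to other neurons.

So it isn't ready: twelve clear examples still amount to one line. I'll keep the multi-cell brains and see whether known types in them are shorter than in other lines. I'll also measure arbor width over layer width against the counterstain, watching for variable ends that ignore anatomical boundaries. Even if those look fine, I'll locate the target in electron microscopy from another genotype, by its soma and tract. If it spans the layer there, so will my mask.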